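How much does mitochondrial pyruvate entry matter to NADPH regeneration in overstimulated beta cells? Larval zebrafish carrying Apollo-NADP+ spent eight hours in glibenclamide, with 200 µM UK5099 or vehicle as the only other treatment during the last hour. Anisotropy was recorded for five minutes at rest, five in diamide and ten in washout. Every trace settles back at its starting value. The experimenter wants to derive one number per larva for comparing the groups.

These traces arise because diamide oxidises glutathione, whose regeneration consumes NADPH and releases NADP+. Rising free NADP+ lowers the sensor's anisotropy, r. After washout, metabolism reduces NADP+ again and r climbs.

First, decide what could alter that climb. The sensor responds to the making of NADP+ as well as its reduction. This matters when methotrexate accompanies hours of stress, since it may inhibit NAD kinase and prevent the pool expansion that exposes folate dependence. Such experiments need methotrexate confined to the final hour, and their effect appears in the plateau. Here the inhibitor is UK5099, applied after seven hours of undisturbed adaptation, and all traces return to baseline. The ordinary half-time comparison is appropriate.

Second, define the displacement. Let b be baseline anisotropy, m the anisotropy when washout starts, and t the time since then. The distance still to recover is D(t) = b − r(t), starting at b − m.

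Third, approximate recovery as proportional to that distance, so that dD/dt = −kD. Integration gives r(t) = b − (b − m)exp(−kt).

Fourth, find the halfway point. Setting exp(−kt) to one half gives a half-time of ln(2)/k. Fit k to each larva's washout phase and inspect the residuals. If an exponential fits poorly, read off the time at which r crosses (b + m)/2.

Fifth, confirm that absolute baselines and the depth and speed of the diamide drop are comparable, since unequal oxidant delivery could distort the comparison.

Finally, compare half-times between groups, treating each larva as one replicate and reporting the difference with a confidence interval. A longer half-time with UK5099 supports a contribution from pyruvate cycling. It does not give that pathway's exact share of NADPH production, because anisotropy is an indirect measure and other sources may compensate.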